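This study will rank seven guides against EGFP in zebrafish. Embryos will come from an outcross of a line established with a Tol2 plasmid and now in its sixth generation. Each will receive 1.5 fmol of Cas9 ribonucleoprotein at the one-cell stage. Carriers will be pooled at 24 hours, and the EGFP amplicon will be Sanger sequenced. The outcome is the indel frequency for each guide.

DNA will be prepared by ordinary whole-embryo lysis. That preparation can hide indels when the target is on an injected plasmid, because cytoplasmic copies appear to remain unedited. Such experiments call for nuclei purified through sucrose and about double the ribonucleoprotein.

Here, EGFP has been inherited over several generations and no plasmid is injected. The target is chromosomal, so there is no cytoplasmic pool to dilute the signal. We will keep the standard dose, amplify directly from lysate, and rank guides by TIDE estimates, using uninjected carrier siblings for the reference trace.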